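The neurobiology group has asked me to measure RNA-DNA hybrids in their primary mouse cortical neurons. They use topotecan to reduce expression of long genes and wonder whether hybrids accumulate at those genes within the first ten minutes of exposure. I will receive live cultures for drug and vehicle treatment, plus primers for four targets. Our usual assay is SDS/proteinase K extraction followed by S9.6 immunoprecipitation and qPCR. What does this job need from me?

A hybrid only counts in this assay if it survives extraction, and a nearby nick probably helps it unwind. Topotecan reversibly holds topoisomerase I on cleaved DNA. If I add SDS straight away, I make those nicks permanent, mainly in treated neurons, and could miss a real increase.

My priority is therefore to give the enzyme time to close them. I'll remove the topotecan, rinse gently with warm PBS, and return all cultures, vehicle included, to drug-free medium at 37°C for 15 minutes. Only then will I scrape into room-temperature lysis buffer.

I'll add a hybrid spike-in before the pulldown, divide target percent input by spike-in percent input, and take the topotecan-to-vehicle ratio. That arithmetic cannot restore hybrids already lost.

I'm borrowing this timing from limited evidence in human cancer lines, so I'll compare zero and 15 minutes in neurons and check by SDS/KCl precipitation that protein-linked DNA returns near baseline. My report will state both exposure and recovery times, since hybrid levels may change while I wait.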